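Sizing DNA-bound complexes of the protein p53 calls for mild fixation and a cold detergent gel. Because the fixative reacts poorly with duplex DNA, the DNA seems bound to fall off. Enough travels with the protein to be seen, by an unknown mechanism.

Sequencing tuberculosis cultures after alkaline lysis looks equally hopeless, since alkali parts the strands and library preparation requires pairs. Yet certain cleaned extracts sequence well, also without explanation. Both readouts tolerate a step that apparently forbids them.

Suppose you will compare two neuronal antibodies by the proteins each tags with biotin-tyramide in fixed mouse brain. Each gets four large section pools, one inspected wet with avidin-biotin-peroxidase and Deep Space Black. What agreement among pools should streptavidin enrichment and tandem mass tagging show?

Here too an intervening treatment threatens a signal, and firmly held signals often persist. Staining takes the place of detergent or alkali, and covalent biotin that of DNA. Presuming the inspected pools blocked would sacrifice two replicates.

Expect broad agreement within each antibody, stained pool included, provided lysis is hot. Heat and detergent probably remove avidin's grip.

1. Recover the stained sections and keep them as separate replicates.
2. Sonicate every pool in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and heat for one hour at 99 °C.
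3. Equalize protein, reduce, alkylate and capture at 2% SDS.
4. Check that stained pools cluster by antibody. Model or exclude them only for consistent shifts beyond unstained scatter.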